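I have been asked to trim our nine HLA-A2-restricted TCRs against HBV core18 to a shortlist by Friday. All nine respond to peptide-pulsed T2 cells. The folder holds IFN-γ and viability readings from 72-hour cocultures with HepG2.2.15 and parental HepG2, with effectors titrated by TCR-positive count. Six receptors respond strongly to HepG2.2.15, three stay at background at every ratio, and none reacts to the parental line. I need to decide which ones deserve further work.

Before I cross off three receptors, I should ask whether their silence could be the target's doing. That happens when a line makes a protein but displays too little of one epitope. HepG2.2.15 can miss TCRs against envelope S172 that recognize other targets, perhaps because its envelope level is low. If every receptor against my epitope had failed, I would want more antigen and an unrelated cell background before judging them.

Here, though, all nine are directed at core18, and six respond to HepG2.2.15 while ignoring HepG2. The line therefore presents this very epitope. Effectors were counted as TCR-positive cells, so unequal transduction rates do not explain the split either. I can read the screen as it stands, without building more targets.

I will drop the three nonresponders and rank the other six by IFN-γ and killing across the titration. Testing them in purified, transduced CD4 cells will show which work without the CD8 coreceptor. The best will go on Friday's list for confirmation on infected liver cells.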